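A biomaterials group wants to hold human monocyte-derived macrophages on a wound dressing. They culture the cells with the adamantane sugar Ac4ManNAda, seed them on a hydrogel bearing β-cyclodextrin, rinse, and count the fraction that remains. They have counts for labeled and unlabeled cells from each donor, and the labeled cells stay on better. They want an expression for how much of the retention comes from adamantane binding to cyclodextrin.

Begin with the reasons a cell survives the rinse. It has a baseline adhesion, B. Labeling may change its own stickiness by A, and host-guest recognition adds R. Treating these as approximately additive gives:

Unlabeled cells on plain gel = B

Labeled cells on plain gel = B + A

Labeled cells on cyclodextrin gel = B + A + R

If unlabeled cells hold equally to both gels, the existing comparison yields A + R. Calling it recognition assumes that A is zero.

That assumption fails in mouse RAW 264.7 macrophages. Without any cyclodextrin, 400 µM Ac4ManNAda for 48 hours raises CD11b and adhesion, and brings CD86 and F-actin near lipopolysaccharide (LPS) levels, although it induces no nitric oxide. Soluble adamantanes partly mimic this, whereas ManNAc does not. The evidence covers only that line, so A must be measured in human cells.

1. Choose dose and duration by following labeling and growth together, then seed equal numbers of live cells.
2. Without cyclodextrin, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc at five times the labeling dose, and dose-matched Ac4ManNAc. Include 100 ng/mL LPS for 24 hours, and check the other stocks for endotoxin.
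3. Measure CD11b, CD86 and phalloidin fluorescence by flow cytometry, dividing each by its vehicle value. A response to the free tags but not the control sugars implicates adamantane.
4. Split one labeled batch between the gels. Subtracting the second equation from the third gives R = retention on cyclodextrin gel − retention on plain gel. This is the number the group needs.
5. Seed the same batch on cyclodextrin gel preblocked with amantadine. Much of R should vanish, though reversible blocking can leave some.
6. Calculate A as labeled minus unlabeled retention on plain gel, and report it beside R for each donor.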